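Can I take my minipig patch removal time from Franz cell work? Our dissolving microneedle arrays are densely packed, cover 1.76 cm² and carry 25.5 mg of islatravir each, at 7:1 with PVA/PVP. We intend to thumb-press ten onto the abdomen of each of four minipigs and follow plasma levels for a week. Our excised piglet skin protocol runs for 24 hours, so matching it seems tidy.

Tips this rich in poorly soluble drug can take two days or more to dissolve in a live minipig, even though the same patch delivers roughly a third of its load to excised piglet skin within a day. If you match your Franz cell timing, you will peel most of the drug off again. Less than 1% will get into the blood, and plasma levels will drop below detection.

Limited water in the skin and partial insertion are both candidate explanations, though neither has been tested.

Fortunately, the fix works for your patch without settling that question. Cover the arrays and leave them for 48 hours. Most tips then dissolve, and drug is detectable for five days or more. Allow for absorption of around 5–60%, depending on the pig, with some 40% of the load left in the patches. Calculate absorption against intravenous plasma data, since drug missing from a patch has not necessarily entered the circulation.

Establish the timing afresh in live animals if you change the patch. For this one, write 48 hours into the protocol.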